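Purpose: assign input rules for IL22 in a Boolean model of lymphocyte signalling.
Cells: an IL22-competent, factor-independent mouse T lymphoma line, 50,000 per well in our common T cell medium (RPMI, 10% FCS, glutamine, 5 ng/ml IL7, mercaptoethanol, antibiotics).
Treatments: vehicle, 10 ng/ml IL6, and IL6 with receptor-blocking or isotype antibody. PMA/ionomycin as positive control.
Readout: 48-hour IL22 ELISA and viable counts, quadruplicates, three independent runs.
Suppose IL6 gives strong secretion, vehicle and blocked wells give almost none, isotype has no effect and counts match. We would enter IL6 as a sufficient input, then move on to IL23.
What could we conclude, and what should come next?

A cell in this experiment has been growing in 5 ng/ml IL7 before it reaches the plate, and it settles into a well containing more of it. If it carries the receptor, JAK1, JAK3 and STAT5 may already be active when IL6 arrives and activates STAT3. For the next 48 hours it receives both cytokines. Being factor-independent means that it grows without IL7, but it may still respond to it.

The controls settle several other questions. Matching viable counts exclude a difference in cell number as the source of the extra IL22. Loss of secretion with receptor blockade, with no effect of isotype, ties the response to the IL6 receptor and argues against a contaminant acting alone. The quiet vehicle wells show that IL7 and the rest of the medium cannot drive secretion themselves. But no cell ever meets IL6 without IL7, so the rules "IL6" and "IL6 AND IL7" predict identical results in every well. IL7 may prove irrelevant, but that distinction is exactly what a Boolean model encodes. Serum is also present throughout, though it can reasonably be treated as background, whereas a defined lymphocyte cytokine is a candidate input.

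The supposed result would show that IL6 induces IL22 through its receptor in medium containing IL7. Going further is cheap, because this line should tolerate withdrawal. Wash the cells and grow them for a few days without IL7 so that existing signalling subsides, then compare vehicle, IL7, IL6 and both together, using the same ELISA and viable counts.

Run that comparison before entering the rule. If IL6 alone gives secretion above your threshold for "on", enter it as sufficient in this line and test IL23 in medium without IL7. If only the combination does, enter IL6 AND IL7, and test IL23 both with and without IL7.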